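In the worm C. elegans, a day on 40 mM L-glucose lowers a reporter for the insulin-like gene ins-1 in the BAG sensory neurons, as ordinary D-glucose does. Equimolar sorbitol, a sugar alcohol, does not, so added osmolarity does not explain the drop. L-glucose, the nonmetabolizable mirror image of D-glucose, looks like an ideal osmotic control, but using it alone here would make you mistake a nonosmotic response for an osmotic one.

One possible explanation is that both glucoses react chemically with proteins, a process called glycation. Alternatively, they could act by different routes, with D-glucose working through metabolism and L-glucose altering feeding or sugar transport.

L-glucose also raises intestinal levels of the transcription factor DAF-16, although osmolarity has not been excluded there. Whether L-glucose has nonosmotic effects on other readouts, at other doses, or in flies or cultured cells isn't established, so check before subtracting its effect as background.

Run your readout with water and equimolar D-glucose, L-glucose and sorbitol in parallel. The extra sorbitol condition is enough to expose the problem for the BAG reporter. If your system consumes sorbitol, choose a solute that it does not.

For about 40 mM in worm plates, spread 400 µL of 1 M stock, or water, on each 10 mL plate. Dry for 24 hours, seed with E. coli OP50 as food, and leave for two nights at room temperature. Then expose mid-L4 (fourth-stage) larvae for 24 hours at 20°C.

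Compare each glucose directly with both water and sorbitol, using confidence intervals, because a nonsignificant sorbitol effect alone proves little.

- If L-glucose differs from both water and sorbitol, do not subtract it as background. Use sorbitol as the osmotic reference.
- If all three solutes produce a similar response, suspect osmolarity and confirm it with a chemically unrelated solute.
- If only D-glucose acts, L-glucose is an adequate osmotic control for that readout and dose.
- If the sorbitol result is ambiguous, first try an unrelated solute.

D-glucose still lowers the BAG reporter on heat-killed bacteria. If you suspect that live bacteria are consuming the solutes in your comparison, try repeating all four conditions on bacteria killed at 65°C for 40 minutes.

You can skip sorbitol if you only want the total effect of a glucose diet, or only ask whether a nonmetabolizable sugar triggers the response. L-glucose alone also suffices when it clearly matches water and D-glucose does not. Whenever L-glucose produces a response, run a separate osmotic control before calling that response osmotic.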